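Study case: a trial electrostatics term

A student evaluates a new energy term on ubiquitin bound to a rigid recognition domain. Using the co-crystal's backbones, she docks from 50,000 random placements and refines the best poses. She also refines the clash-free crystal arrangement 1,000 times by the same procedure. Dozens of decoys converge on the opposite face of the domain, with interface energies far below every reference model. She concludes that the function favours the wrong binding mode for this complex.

Question 1: How do these two sets of models arise?

Decoys come from short searches around chance placements, whereas reference models begin inside the native funnel.

Question 2: When does that difference mislead?

It misleads when the native seems best, because deeper rivals may have gone unvisited. Replica exchange before refinement is then needed to seek them.

Question 3: Does her conclusion stand?

Yes. She has already found a clearly deeper false basin under identical refinement, and more sampling cannot erase it. She should record the failure without searching further.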